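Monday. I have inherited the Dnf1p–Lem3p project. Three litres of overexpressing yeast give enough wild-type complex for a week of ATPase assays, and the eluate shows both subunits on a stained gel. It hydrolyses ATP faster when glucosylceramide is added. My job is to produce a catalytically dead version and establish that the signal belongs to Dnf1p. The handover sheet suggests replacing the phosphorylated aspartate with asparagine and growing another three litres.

I can't assume three litres will do. In the related Drs2p–Cdc50p complex, that substitution, D560N, severely reduces expression of both subunits. A nearly empty eluate would also lack any contaminant that travels with the complex, so its silence would prove little.

I'll therefore also change the glutamate in the actuator domain's dephosphorylation motif to glutamine, and make that my first choice. Its Drs2p counterpart, E342Q, is inactive but keeps its partner and purifies normally.

The precedent is qualitative and concerns one complex, so I need my own numbers. I'll grow all three constructs together and blot equal membrane protein for Dnf1p and Lem3p. If both are scarce there, adjusting the purification won't help. Next I'll compare pilot eluates from equal culture volumes against wild-type dilutions. Mutant yield per litre divided by wild-type yield gives r, and I'll need 3/r litres.

I'll accept a control with normal amounts of both subunits, similar background per eluate volume and no glucosylceramide stimulation. It should also fail to rescue a suitable deletion strain.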